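A light-choice arena is supposed to tell you whether a fly likes having particular neurons activated. Red light turns them on, and you count who stays in it. Unfortunately, some flies with an empty genetic driver favour the light anyway, and we don't know why. Ignore that, and moderately aversive neurons look neutral. An apparatus can supply a signal that hides the very change you seek.

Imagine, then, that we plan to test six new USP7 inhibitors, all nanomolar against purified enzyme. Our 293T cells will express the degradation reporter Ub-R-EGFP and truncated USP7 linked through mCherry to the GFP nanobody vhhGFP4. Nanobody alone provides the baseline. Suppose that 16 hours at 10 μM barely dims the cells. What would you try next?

Before ordering new chemistry, ask what our apparatus does with the interesting part switched off. Our baseline can't say, because it discards the enzyme entirely. Just as light attracts without the neurons, tightly attached USP7 stabilizes without catalysis, conceivably by sheltering the reporter. We could be throwing away six good compounds.

With flies, you measure from the proper control and carry on. Here that control, dead USP7, sits almost at the ceiling, so we have to relax the attachment. Put R35Q into the nanobody, which keeps enough recruitment and makes brightness depend on catalysis again. Check active against dead enzyme at equal mCherry, and confirm that the known inhibitor FT671 dims the cells. Then retest your six as dilution series for 16 to 24 hours.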